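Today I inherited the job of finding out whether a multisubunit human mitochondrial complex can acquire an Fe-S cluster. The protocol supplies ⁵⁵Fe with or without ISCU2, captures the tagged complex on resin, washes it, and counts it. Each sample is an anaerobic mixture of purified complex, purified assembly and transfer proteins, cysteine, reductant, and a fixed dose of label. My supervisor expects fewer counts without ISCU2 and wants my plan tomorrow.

Everything here is purified, and the iron dose is fixed. ISCU2 loss can raise counts in living cells because they import extra iron into mitochondria, which makes depleting the ligating subunits the safer test there. My tubes cannot mount that response, so I will simply omit ISCU2 as planned. I will divide resin counts by recovered complex and read a drop as ISCU2-dependent iron loading. Reports on such backgrounds vary between labs, so I will check mine by running reactions without the complex, both with and without ISCU2.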